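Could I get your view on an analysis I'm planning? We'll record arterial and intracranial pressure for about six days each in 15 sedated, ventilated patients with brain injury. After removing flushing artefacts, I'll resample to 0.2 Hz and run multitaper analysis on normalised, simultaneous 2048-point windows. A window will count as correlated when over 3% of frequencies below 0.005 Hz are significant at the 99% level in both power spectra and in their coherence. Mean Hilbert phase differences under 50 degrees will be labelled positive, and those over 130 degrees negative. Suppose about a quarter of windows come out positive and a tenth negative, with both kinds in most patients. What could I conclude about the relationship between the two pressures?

Each window spans about 2.8 hours, giving roughly 50 non-overlapping windows per patient. Normalisation removes amplitude information but preserves coherence and phase.

Resampling could fold ventilation at 12 breaths per minute into the slow band of both signals. Ordinary low-pass filtering or five-second averaging suppresses this, so it matters only if raw points are simply picked out.

Flushes have been removed, but turning, suction and sedative boluses can move both pressures together. These may explain some windows, although recurring episodes of both signs across most patients are unlikely to be merely handling artefacts.

The 3% threshold requires only two of about 51 frequencies, and tapering makes neighbours dependent. However, both spectra, their coherence and the phase must all qualify, so chance should contribute roughly a few percent of windows at most to either class. Time-shifted pairs would quantify this.

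The reasonable conclusion is that the pressures show intermittent slow coupling, more often in phase than in opposition, with both modes occurring within individual patients. Positive episodes are consistent with passive pressure transmission and impaired autoregulation, and negative episodes with active vascular responses, although phase alone does not establish either mechanism. Unclassified windows show no detected coupling of these kinds, which does not prove independence.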